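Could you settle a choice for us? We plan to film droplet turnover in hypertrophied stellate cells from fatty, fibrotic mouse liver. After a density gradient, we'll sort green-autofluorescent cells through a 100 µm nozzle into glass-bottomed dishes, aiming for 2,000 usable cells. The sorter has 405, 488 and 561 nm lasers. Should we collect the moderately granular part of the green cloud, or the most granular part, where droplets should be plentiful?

Your second option assumes that more of an indirect signal means more of the structure you want. But a signal such as scatter also responds to other changes inside a cell. Whenever deterioration can raise the reading, selecting its extreme risks concentrating the worst specimens.

Here the reading is side scatter, and the most granular green cells mostly leave the sorter opaque, glowing throughout their cytoplasm. They are probably damaged, though that is unproven. They would pass a fluorescence purity check and leave you with few droplets to film, or be mistaken for cells that had already used theirs up.

Take the moderate band, with a ceiling on side scatter. To see it, plot scatter on a linear axis against logarithmic green fluorescence, preferably reading scatter from the 561 nm laser. Test-sort the medium and high bands, inspect 100–200 cells from each by phase contrast and fluorescence, and put the ceiling where opaque cells begin to dominate. Only about half of the medium band will be intact, so budget 4,000–6,000 events before handling losses. Film that same day, choosing cells whose fluorescence is confined to distinct droplets.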